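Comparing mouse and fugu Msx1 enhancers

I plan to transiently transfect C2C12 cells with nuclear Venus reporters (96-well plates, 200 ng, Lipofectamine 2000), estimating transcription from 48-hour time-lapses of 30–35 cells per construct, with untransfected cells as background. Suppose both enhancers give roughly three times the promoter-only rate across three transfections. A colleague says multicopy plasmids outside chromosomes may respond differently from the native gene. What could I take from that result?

I'll trace the signal from the DNA onwards. Much of the plasmid stays outside cells or is lost in endosomes and cytoplasm, and a variable number of copies reaches each nucleus. With similar backbones and preparations, those losses should be alike across constructs. Delivery alone would have to favour both enhancer plasmids threefold in three transfections, which seems unlikely.

In the nucleus, the copies lack normal chromatin and may compete for scarce transcription factors, as my colleague suspects. That could change the size of the response, but the promoter-only control is also a multicopy plasmid. Running short of enhancer-binding activators would tend to shrink the enhancement, though it could also blur a modest difference between mouse and fugu.

Next, the RNA is translated or degraded, and Venus matures, enters the nucleus and is diluted by division. The transcript and protein are the same for each construct, so these steps largely cancel in the ratio. Finally, cells too dim to clear background get left out. That should remove more promoter-only cells, raising their apparent average and again understating the enhancement.

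I would take the result as good evidence that both sequences enhance this promoter in C2C12 cells, by roughly threefold under these conditions, consistent with conserved function. It would not establish exactly equal strengths or give the transcription rate of native Msx1. My colleague's point limits that extrapolation, but the comparison between reporters stands.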